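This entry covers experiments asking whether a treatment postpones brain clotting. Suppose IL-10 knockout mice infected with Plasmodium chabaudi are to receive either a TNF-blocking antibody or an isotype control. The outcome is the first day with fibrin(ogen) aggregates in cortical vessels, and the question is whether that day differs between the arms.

1. Make live imaging the primary readout. Untreated infected knockouts have transient, flowing coagula by day 3, when perfused sections cannot settle the matter. A treatment that only postponed stationary thrombi could look as though it postponed all clotting.

2. Begin on day 1 and include uninfected mice given each antibody. Day 3 is too late to bracket onset, and the controls reveal any effect of handling.

3. Inject Alexa 488 fibrinogen (100 µL, 1.5 mg/mL, intravenously) at 48 and 24 hours before imaging to make aggregates bright. Outline plasma with 2% Evans blue (4 mL/kg, intraperitoneally). Leave out heparin in case it interferes.

4. Thin the skull under anaesthesia and acquire two-photon stacks at 4–6 sites. Record for 15–45 minutes, because passing events take time to catch.

5. Reserve sections for established thrombi on day 7. Simply omitting perfusion has not been shown to recover the early stage.

6. Score coded recordings to avoid bias. Report a delay in superficial cortical clotting only if the excess over uninfected controls emerges later with TNF blockade.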